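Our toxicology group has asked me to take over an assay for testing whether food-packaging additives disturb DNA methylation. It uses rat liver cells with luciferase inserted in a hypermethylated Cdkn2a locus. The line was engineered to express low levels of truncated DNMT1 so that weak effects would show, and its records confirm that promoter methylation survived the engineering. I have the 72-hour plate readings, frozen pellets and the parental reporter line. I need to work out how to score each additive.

Ordinarily I would score extra light as methylation loss, but here that could assign an additive the wrong mechanism. Depleted, truncated DNMT1 can leave a gene methylated yet easy to activate, probably because the protein no longer anchors its repressor partners well. Inhibiting class I HDACs, EZH2 or EED can then increase expression by an order of magnitude while the methyl groups stay put.

The pellets are therefore my most useful material. For every additive that raises the treated-to-vehicle ratio, I will compare promoter bisulfite sequences with those from vehicle pellets. I will report hypomethylation only where methylation falls. Otherwise I will record suspected chromatin-mediated derepression and follow up with promoter ChIP and qPCR of other methylated genes.

I also need to learn whether rat cells behave this way, since support is limited to one truncation in human colorectal cells. Separate dose curves of decitabine, tazemetostat and mocetinostat in both lines will tell me. For future testing, I will consider a UHRF1-hypomorphic counterscreen, which should share the parent's much weaker response to histone-directed drugs.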